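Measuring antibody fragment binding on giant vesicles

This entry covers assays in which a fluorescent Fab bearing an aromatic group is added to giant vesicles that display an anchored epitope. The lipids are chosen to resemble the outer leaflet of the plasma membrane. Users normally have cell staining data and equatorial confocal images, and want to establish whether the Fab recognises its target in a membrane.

1. Test epitope-free vesicles even if antigen-negative cells are clean, because aromatic conjugates can stick to bare lipid. Cholesterol and phosphatidylethanolamine worsen this.
2. Titrate DSPE-PEG2000 from 0 to 5 mol% in those vesicles. It substitutes for the glycocalyx that probably protects cells.
3. Keep the lowest level that brings the conjugate's rim-to-background ratio down to the unmodified Fab's. Expect about 3 mol%, but check each mixture, since supporting evidence is limited.
4. Measure epitope binding with that coat, so that signal reflects recognition.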